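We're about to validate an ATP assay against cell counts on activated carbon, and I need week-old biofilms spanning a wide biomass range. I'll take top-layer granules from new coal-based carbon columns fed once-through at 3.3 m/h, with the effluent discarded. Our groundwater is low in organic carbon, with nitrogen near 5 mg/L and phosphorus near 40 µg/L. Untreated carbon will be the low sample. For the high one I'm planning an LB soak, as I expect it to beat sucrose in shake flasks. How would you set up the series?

Make sucrose your high sample, or you'll lose the upper part of your validation range. LB does beat it in mineral-limited flasks, but that ranking reverses in columns like yours. At the temporary peak around day eight, expect sucrose-loaded carbon to carry about five times the cells of LB-loaded carbon and ten times those of untreated carbon. Run all three in replicate columns at your planned flow, and rank them by their attached counts. Harvest on day eight, then split each sample between ATP measurement and flow cytometry, expressing both per dry gram.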